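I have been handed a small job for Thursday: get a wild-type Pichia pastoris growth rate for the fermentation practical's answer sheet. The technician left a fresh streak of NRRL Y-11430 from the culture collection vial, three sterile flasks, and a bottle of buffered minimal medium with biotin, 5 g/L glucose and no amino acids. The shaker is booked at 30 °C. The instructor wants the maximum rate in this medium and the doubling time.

Does leaving out amino acids cost me anything? It would if the plate held X-33. That strain is sold as wild type, yet it has a faulty His4 (C557G) plus over 70 other mutations from GS115, and it grows slowly unless given histidine. I would then have to supplement both starter and flasks, and find another strain for the wild-type figure.

My plate, though, is Y-11430, also called CBS7435. It is the ancestor from before the mutagenesis, with intact HIS4, so I already have the right reference. The bottle can be used as it is.

On Wednesday I will start three precultures in that medium. On Thursday I will dilute actively growing cells to an OD600 near 0.1 and take hourly readings, diluting any samples beyond the photometer's linear range. After subtracting the blank, I will plot ln(OD) against time and fit the straight section for each flask. The slope is µ, and the doubling time is ln(2)/µ. The answer sheet gets the mean and standard deviation, with strain, medium and temperature.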